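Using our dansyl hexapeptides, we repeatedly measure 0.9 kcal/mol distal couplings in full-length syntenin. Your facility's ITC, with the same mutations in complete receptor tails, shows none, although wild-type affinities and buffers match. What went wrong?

Possibly nothing went wrong with either measurement. My best bet is that the coupling depends on the ligand, since a dansyl hexapeptide and a complete tail can reach the same wild-type affinity through different contacts.

I would suspect the dansyl group first. On such a short peptide it sits close to the PDZ surface, where it can make hydrophobic contacts that respond to your mutations. Next, the extra tail residues may make contacts or shift the arrangement of the two PDZ domains in a way that removes the coupling. Third, the methods may weight syntenin's two sites differently, because fluorescence favors whichever site changes the dye's signal most, while ITC sums the heat from both.

Before making anything, check that the ITC could have seen the effect. At 25 °C, 0.9 kcal/mol is about a 4.6-fold departure from additivity, and 20% errors on four Kds give roughly 0.24 kcal/mol uncertainty. Good titrations should detect that, but a weak double mutant could hide it. Look for incomplete saturation, inconsistent stoichiometry, or a cell concentration below about five times Kd. Repeat those runs with more protein, or titrate to a large ligand excess with stoichiometry fixed at a justified value.

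The quickest experiment is to take your strongest cycle and compete the dansyl probe off all four proteins with both unlabeled hexapeptide and complete tail. Acetylate the hexapeptide to avoid adding a charge, keep its C terminus free, and fit using each protein's own probe Kd. If neither competitor shows coupling, the dye is responsible, and you should use unlabeled ligands from here on. If only the hexapeptide does, the length dependence is real, and intermediate lengths will locate it. If both do, revisit the ITC binding model.

Should that remain ambiguous, send us the unlabeled hexapeptide for ITC with the same protein preparations, then disable each PDZ site in turn if needed. For now, report the coupling as established only for the labeled hexapeptides.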